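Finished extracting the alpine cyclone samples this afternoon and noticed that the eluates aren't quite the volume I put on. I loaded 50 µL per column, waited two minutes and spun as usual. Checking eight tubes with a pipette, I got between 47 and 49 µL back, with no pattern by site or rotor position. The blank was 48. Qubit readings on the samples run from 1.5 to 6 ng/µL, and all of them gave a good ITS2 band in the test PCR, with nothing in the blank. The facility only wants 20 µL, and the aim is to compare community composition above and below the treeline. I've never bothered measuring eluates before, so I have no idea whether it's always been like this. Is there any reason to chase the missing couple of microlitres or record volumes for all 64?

There's no reason to do either. Getting 47 to 49 µL back from 50 is normal, because the membrane and plastic retain a little liquid, and it has almost certainly always been like this.

A spread of about 4% in volume won't affect your treeline comparison, which rests on the relative abundances within each sample. Your test PCRs worked, the blank is clean, and you have more than twice what the facility needs.

Note the 50 µL elution volume in your methods, send the 20 µL aliquots along with the blank, and freeze the rest as a backup.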